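A receptor pocket can bind a potent drug yet attract fewer than the sixteen simulated probe clusters that FTMap users expect from soluble proteins. Other sites probably draw the probes away. Ranking pockets within each structure helps. My note from this reading is that a borrowed pass mark can exclude a whole family of real cases.

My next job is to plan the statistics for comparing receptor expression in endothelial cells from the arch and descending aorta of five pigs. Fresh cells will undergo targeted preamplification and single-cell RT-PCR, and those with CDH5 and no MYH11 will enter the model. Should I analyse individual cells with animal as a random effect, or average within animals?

Either model sees only what survives an inflexible requirement, and such requirements can strip out an atypical population. "No MYH11" is my sixteen clusters. Mouse aortic endothelial cells can all carry low Myh11, a thinly documented and unexplained finding. If pigs are similar, which I can only suspect, I'd be modelling a few unrepresentative leftovers.

Ranking alone won't tell me which cells are muscle, so I need a reference. I'll pilot smooth muscle and endothelium from both sites. If weak MYH11 is widespread in candidates, I'll filter by level, cutting midway between the median Cts where there's a clear gap. Retained cells should show ADGRF5 and ADGRL4, with little LGR6 or MRGPRF, provided those distinguish the lineages in pig. Then I'll fit the random-effect model, and repeat it with the cutoff shifted two cycles each way.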